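A hasty reader takes the frequency where a protein droplet's elastic and viscous responses cross as the pace of its network's rearrangement. That presumes a single relaxation process. If a faster one contributes enough viscosity, the inferred time is far too short. Undercounting a model's components corrupts those that remain.

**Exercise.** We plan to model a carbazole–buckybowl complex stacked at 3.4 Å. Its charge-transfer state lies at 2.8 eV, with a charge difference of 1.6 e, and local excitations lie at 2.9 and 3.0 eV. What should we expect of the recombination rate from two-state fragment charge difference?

**Solution.** The component count is again assumed, so uncounted contributions can enter the answer. The local excitations correspond to the droplet's faster process, and the coupling to its inferred time. Mixing probably contaminates the off-diagonal charge difference. A stray 0.04 e would give about 2.8 × 0.04/1.6 eV, or 70 meV, swamping a true coupling of a few meV.

Suspect an excessive rate. Despite a large gap and good purity, recombination couplings can be 30 to 100 times too high, whereas separation couplings stay within about threefold. Published experience is mixed, so verify it here. Diagonalize the charge-difference matrix including the ground state and every low-lying excitation, then rediagonalize the Hamiltonian within neutral and charge-transfer blocks. Extend the set until the interblock couplings stabilize, and compare them with the two-state values.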